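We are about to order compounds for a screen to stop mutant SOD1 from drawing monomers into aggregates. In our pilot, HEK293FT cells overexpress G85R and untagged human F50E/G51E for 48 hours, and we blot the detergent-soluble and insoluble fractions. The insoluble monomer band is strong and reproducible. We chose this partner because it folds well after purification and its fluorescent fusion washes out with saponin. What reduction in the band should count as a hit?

No cutoff is meaningful until you know that the band depends on G85R. Expect this monomer alone to be roughly as insoluble as A4V by 48 hours. A real recruitment blocker could therefore leave the band largely intact, while a compound that merely stabilizes the monomer could look excellent. Purified folding and saponin release do not predict detergent solubility in cells.

Before ordering, run the untagged monomer without G85R under the exact screening conditions, including vehicle and expression level. Put wild type and A4V beside it, and calculate pellet signal over supernatant signal. Set a cutoff only if the monomer's baseline approaches wild type and G85R reliably raises it.

If the baseline is high, explore weaker expression or another interface variant confirmed not to dimerize, though neither is an established solution. Compare cells with and without G85R at both 24 and 48 hours. Simple subtraction will not rescue the screen, because the two proteins change each other's insolubility over time. Without a low baseline, you need a separately validated association assay to call hits.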